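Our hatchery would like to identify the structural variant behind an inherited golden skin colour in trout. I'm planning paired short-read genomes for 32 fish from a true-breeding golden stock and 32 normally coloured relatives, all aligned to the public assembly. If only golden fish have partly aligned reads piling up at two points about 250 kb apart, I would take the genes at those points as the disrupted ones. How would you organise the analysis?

Such piles develop wherever the aligner can match part of a read and must clip the rest. A real junction does this, but so can DNA missing from the assembly. At the cattle KIT locus, one missing segment can generate trait-linked piles at its true position and at a faraway intact site. Whether trout data behave this way is unsettled, so regard your two points as candidates without presuming either is real or false.

1. Save high-molecular-weight DNA from a homozygous golden fish and a non-carrier.
2. Obtain long reads across both points, anchored in cleanly aligned flanks. This is the decisive step, because association with colour cannot establish where reads originated.
3. Compare them with the public assembly. An uninterrupted flank-to-flank match in the golden fish means that point is intact. Extra sequence or a join to another region identifies a real change.
4. Correct any recovered allele with short reads, position it by BLAST and add it to the assembly. Remap all 64 fish and see whether both piles clear.

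Take a gene forward as disrupted only where the golden fish's long reads show an alteration.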